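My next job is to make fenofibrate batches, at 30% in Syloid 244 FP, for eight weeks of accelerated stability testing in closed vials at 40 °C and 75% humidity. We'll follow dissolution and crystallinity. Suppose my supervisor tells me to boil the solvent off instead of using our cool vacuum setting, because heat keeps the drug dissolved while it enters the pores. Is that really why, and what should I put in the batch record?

That explanation is only a possibility. The methods differ in both temperature and pressure, and it might instead be that vacuum removes solvent too quickly. The effect itself is clear: evaporating at 40 °C under vacuum gives markedly slower release, so my study would begin with inferior powder. I'll choose ethyl acetate, since powder from boiling acetone loses release during storage. My batch record will specify vented evaporation at 77 °C and 50 rpm until no liquid is visible, followed by 30 minutes below 10 mbar and a baseline dissolution test.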